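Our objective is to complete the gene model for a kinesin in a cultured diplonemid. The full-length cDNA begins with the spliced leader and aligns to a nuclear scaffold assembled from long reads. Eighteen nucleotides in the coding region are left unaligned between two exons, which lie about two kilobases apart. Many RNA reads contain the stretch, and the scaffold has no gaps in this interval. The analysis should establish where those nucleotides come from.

The spliced leader and nuclear location identify this as a nuclear messenger RNA. In diplonemid mitochondria, a similar gap would prompt us to extend the adjacent modules while allowing A-to-I and C-to-U changes, since heavily edited ends can pass for separate small pieces. This transcript does not go through that mitochondrial processing. A short exon overlooked by the aligner is therefore the natural first explanation, and we will look for it in the usual way.

We will search the intervening two kilobases for an exact match to all 18 nucleotides on the coding strand. A chance match of that length in so small an interval is very unlikely unless the sequence is repetitive. We will compare the implied intron boundaries with those of well-supported genes in this species, add the candidate exon, and remap the RNA reads with a splice-aware aligner.

The exon will be accepted if reads support both junctions. If there is no exact match, we will examine the DNA reads for an allelic difference or a consensus error.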